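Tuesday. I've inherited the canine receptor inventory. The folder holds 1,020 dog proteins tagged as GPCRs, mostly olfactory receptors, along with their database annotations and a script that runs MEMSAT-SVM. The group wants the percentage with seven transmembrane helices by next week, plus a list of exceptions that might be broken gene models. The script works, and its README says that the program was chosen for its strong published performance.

If I just run the script, I could condemn hundreds of sound gene models. With so many olfactory receptors, one routinely missed helix would look like widespread damage. The published score can't reassure me, because it was earned on proteins stripped of redundancy. Nor can the program's profiles, or the fact that everyone knows this fold. Within one family, a respectable tool can get about half the counts wrong.

What should I expect to see? I'll first tally the curated annotations, since some tagged entries won't be GPCRs at all. That tally may serve for the headline percentage, provided I say that many annotations are predictions too.

For the exceptions I need more. I'll strip transit and signal peptides, forcing the new N-terminus to be non-cytosolic wherever a signal peptide came off. Otherwise I'll be chasing false eighth helices.

Most of my effort belongs in a local test. I'll add SCAMPI-MSA, Philius, TMHMM and HMMTOP, and score all five on well-characterized receptors, keeping olfactory receptors and each other large subfamily separate. Could I copy somebody's GPCR ranking instead? No, because labs get different orders, nobody knows why, and versions have changed. I have to check this pipeline.

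Then I'll borrow experimental topologies wherever a homolog has over 40% identity, over 80% of my query's length and all its helices in the alignment. Those get a weight of about 20, and each predictor gets its per-protein accuracy on a 0 to 1 scale. For every residue, I'll add the weights behind each label, divide by the total, and feed those supports into a topology hidden Markov model as constraints.

Reliability will be the mean posterior of the labels along the best path. I'll try 0.85 as the cutoff and adjust it against my known receptors. Anything with a low score, a split vote or a count other than seven gets inspected before I call it broken.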